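## Kir2.1 shrinks ASAP-type voltage signals

In HEK293T cells, overexpressed Kir2.1 reduces the response of ASAP-type voltage indicators and shifts their midpoints positive. With mouse Kir2.1, expect to lose about half the response of rEstus-NI or ASAP3, and roughly 15–30% for ASAP5, JEDI-1P, rEstus or rEstus2s. Losses vary widely between cells. A calibration made without Kir2.1 will therefore misread voltage, and a screen that uses it to hyperpolarize cells could discard good sensors.

The effect needs no channel current, and some mutations in the sensor's S1 helix weaken it. Kir2.1 may pack against that helix, but binding isn't established, and an indirect effect, perhaps through local lipids, remains possible.

## Put A79W in the sensor

1. If you use rEstus2s or rEstus-NI with mouse Kir2.1, introduce A79W into S1. It virtually eliminates the interference in rEstus2s, with slightly slower kinetics, and cuts the rEstus-NI loss to about 15%.
2. Transfect 0.5 µg each of sensor and channel DNA per 35-mm dish. Protection isn't established for other doses, sensors, cell types or Kir2.1 from other species, so run the check below for those.

If you cannot alter the sensor, run the check first. If it shows interference and Kir2.1 only serves to hyperpolarize cells, try chicken Kir2.2, rat Kir1.1 or human TASK3 at the same dose. These cost rEstus-NI about a tenth of its response or less, but their suitability for setting resting potential isn't established, so measure that too.

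If you can change neither, try calibrating at matched Kir2.1 expression. The benefit is unproven, and cell-to-cell scatter will remain.

## Check your sensor and channel

Clamp several cells per group from −120 to +80 mV, comparing sensor plus channel against equal sensor DNA plus filler plasmid. Confirm channel current in co-transfected cells, and include strong expressers. If response size, midpoint and scatter match, keep your setup. Otherwise, for Kir2.1, test its nonconducting V302M mutant. If distortion persists, change the sensor or channel and repeat the comparison. If it disappears, check your clamp and the mutant's expression. This detects interference but does not reveal the mechanism.

## How far it reaches

Human Kir2.1 also suppresses rEstus-NI. Chicken Kir2.1 suppresses it more strongly, and interferes in Neuro-2A cells too. Excitation ratios (480/400 nm) are also distorted in rEstus-NI and ASAP5. Effects aren't established at native Kir2.1 levels, at 37 °C, or for dyes and non-ASAP indicators.

Keep your usual rEstus-NI calibration in HEK293T cells given only Kv10.1, Kv10.2, KCa1.1 or KCa3.1. Chicken Kir2.1 currents between −120 and −40 mV need no correction for this sensor.

For imaging with mouse Kir2.1 in HEK293T cells, use rEstus2s-A79W. In other Kir2.1 setups, check before trusting readings.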